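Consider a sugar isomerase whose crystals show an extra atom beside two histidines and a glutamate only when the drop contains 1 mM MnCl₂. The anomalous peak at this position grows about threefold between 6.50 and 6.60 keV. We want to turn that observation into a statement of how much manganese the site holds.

An anomalous peak sums contributions from every occupant, each weighted by its occupancy q and scattering factor f″. Stray zinc generally binds these ligands more tightly than manganese, and salt dependence does not exclude it. We therefore write:

A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn).

Well-ordered sulfurs supply the scale, so A = f″(S) × site peak / mean sulfur peak. Here f″(S) is 0.8 near the Mn edge and 0.4 near the Zn edge.

Between 6.50 and 6.60 keV, f″(Mn) climbs from 0.5 to 3.9 while f″(Zn) stays at 1.0. An equal mixture thus goes from 0.75 to 2.45, which also matches our threefold growth.

Between 9.60 and 9.70 keV, f″(Zn) climbs from 0.5 to 3.9 while f″(Mn) stays at 2.1. Subtraction cancels the unchanging element:

q(Mn) ≈ [A(6.60) − A(6.50)]/3.4

q(Zn) ≈ [A(9.70) − A(9.60)]/3.4

Hence we need all four energies, measured at low dose on one crystal and mapped with common phases and resolution. Any further metal seen by fluorescence needs its own pair. Two jumps establish a mixture, although weak sulfur peaks and unequal B-factors leave the proportions approximate.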